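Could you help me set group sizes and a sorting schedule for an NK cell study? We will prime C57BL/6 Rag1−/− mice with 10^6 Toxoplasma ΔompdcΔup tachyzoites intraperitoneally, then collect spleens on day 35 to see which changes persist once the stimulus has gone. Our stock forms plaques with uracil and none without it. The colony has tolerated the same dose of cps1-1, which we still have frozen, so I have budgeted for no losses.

A blank uracil-free flask shows that a strain needs uracil, but it does not show how little will do. ΔompdcΔup starts dividing at about 1 µM, while cps1-1 needs roughly thirty times more. At your dose, expect ΔompdcΔup to multiply slowly in Rag1−/− mice and kill them in two to three weeks without reverting. Extra animals will not give you a day 35 cohort, so settle the strain first.

1. Thaw cps1-1 to run beside your stock. Filter freshly released tachyzoites and wash them twice to remove uracil.
2. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinse.
3. Give duplicate cultures no uracil or twofold steps from 0.25 to 512 µM.
4. At 32 hours, count parasites in 50 random vacuoles per culture. Do three independent experiments.
5. Plot mean parasites per vacuole against concentration. Mark the first rise above the zero control and the plateau, extending the series if needed.

There is no validated safe cutoff. If growth begins at low micromolar levels or far below the cps1-1 threshold, assume replication in the mouse. Your question requires a stimulus that does not multiply, so I would plan on cps1-1.

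Next, pilot the chosen strain and dose in Rag1−/− and wild-type mice with humane endpoints. Four weeks is the minimum, and you should continue to day 35. Count free parasites and infected cells through day 12, since early samples miss expansion. Calculate net doublings as log2(recovered/inoculated), and reculture with and without uracil to check for reversion. Measure serum IFN-γ, IL-12 and IL-10, because inflammation may kill even at low burden.

The pilot matters because the mouse evidence is limited and rescue by host uracil is unproven. Use its survival, NK yields and variability to set your group sizes and sorting time.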